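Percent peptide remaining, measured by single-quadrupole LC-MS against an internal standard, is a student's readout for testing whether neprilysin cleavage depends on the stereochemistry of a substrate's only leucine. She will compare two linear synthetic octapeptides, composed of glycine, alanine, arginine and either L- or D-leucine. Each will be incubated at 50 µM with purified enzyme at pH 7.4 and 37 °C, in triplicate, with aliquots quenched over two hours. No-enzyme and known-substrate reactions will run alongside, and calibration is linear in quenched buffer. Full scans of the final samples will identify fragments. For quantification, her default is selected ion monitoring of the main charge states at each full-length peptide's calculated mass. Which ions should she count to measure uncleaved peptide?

An ion at the full-length mass measures uncleaved peptide only if cleavage removes that signal and nothing else replaces it. In the incubation, neprilysin is expected to cut on the amino side of leucine. Because your peptides are linear, a cut there or anywhere else releases two separate, lighter pieces, so every hydrolysis takes a molecule out of the monitored mass.

Could the peptide also leave that mass without being cut? Glycine, alanine, arginine and leucine offer no ready route to oxidation, deamidation or disulfide formation in two hours at pH 7.4. Sticking to the tube would appear in the no-enzyme reactions, and a catalytic amount of enzyme could bind very little of a 50 µM substrate.

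Next come quenching and ionization. Arginine may spread the signal over several charge states, but she is already monitoring the main ones. The share lost to adducts or source fragmentation should be similar in standards and samples, and the linear calibration in quenched buffer, together with the internal standard, covers saturation and buffer suppression.

At the detector, a singly charged fragment could conceivably masquerade as the doubly charged parent. However, it would have to weigh almost exactly half as much as the parent and also coelute with it, and her final full scans would reveal a fragment of that mass. The L and D peptides have identical masses, but they are incubated separately, so neither can be counted as the other.

That leaves the meaning of any loss. The D peptide might be cut at another bond, which would still correctly register as less intact peptide, while the fragment identities would show that the site had changed. If neither peptide disappears, the known substrate will tell her whether the enzyme was active.

None of these possibilities calls for a change. She should count the main charge states at each full-length peptide's calculated mass, normalized to the internal standard, as planned.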